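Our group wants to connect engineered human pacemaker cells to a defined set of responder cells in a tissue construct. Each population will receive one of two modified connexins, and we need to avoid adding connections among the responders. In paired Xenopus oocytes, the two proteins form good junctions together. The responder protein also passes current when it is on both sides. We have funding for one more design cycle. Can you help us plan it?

First find out whether you need that cycle. Your construct is human, and an engineered connexin that joins to itself in an oocyte may show no such activity in mammalian cells. Only one variant is known to behave this way, so yours needs its own test.

Express the proteins in HEK cells lacking both Cx43 and Cx45, because ordinary HEK coupling could hide a small added current. Check that both reach the surface. Record roughly ten pairs each of responder protein with itself, pacemaker protein with itself, the mixed combination and untransfected cells. Hold at −45 mV and step one cell from −160 to +70 mV. Compare junctional currents at the largest voltage difference with the untransfected group, using rank-sum tests corrected for multiple comparisons.

Spend the money on redesign if unwanted current persists. If only the mixed combination conducts, and the uncertainty excludes a leak your tissue could not tolerate, keep both proteins. Then check docking with the tissue's native connexins, especially Cx43, and build same-protein control constructs.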